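An expectation built on one class of things makes the next class seem more familiar than it is. Pharmacologists estimate absorption by totalling the radioactive carbon recovered after a dose. Rats may breathe out almost none, so nobody traps the breath of mice. But mice can exhale plenty, for reasons still unexplained, and their absorption is underestimated.

Or take microscopy. As purified proteins, StayGold monomers promise more light than mNeonGreen, so you turn down the laser. Inside a young zebrafish they merely match it or fall short, and your picture is too dark. Nobody knows why. These cases share a mistaken inference, with each prediction leaning toward its source.

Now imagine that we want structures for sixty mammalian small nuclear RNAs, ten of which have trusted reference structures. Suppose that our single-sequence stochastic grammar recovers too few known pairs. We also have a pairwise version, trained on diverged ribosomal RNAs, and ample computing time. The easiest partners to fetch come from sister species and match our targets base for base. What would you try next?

Notice that the convenient inputs lack the variation on which the predictor was calibrated. It will still interpret them by its old standards. The diverged training sequences stand where the rats and purified proteins stood, and the perfect matches are our mice and embryos. Such a grammar probably learns that conservation marks stems. Give it conserved loops, and we may mistake a fuller structure for a better one.

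With tRNA and 5S rRNA, identical partners can produce surplus pairs, leaving sensitivity flat and positive predictive value some 7–10 points lower. For small nuclear RNAs, that is a suspicion. So fold the ten known cases alone, against themselves, and against homologs of 55–80% identity, scoring only the target. Overcalling should appear as more predicted pairs without better sensitivity. Adopt the diverged partners if they improve both scores, and fold singly wherever only identical ones exist.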